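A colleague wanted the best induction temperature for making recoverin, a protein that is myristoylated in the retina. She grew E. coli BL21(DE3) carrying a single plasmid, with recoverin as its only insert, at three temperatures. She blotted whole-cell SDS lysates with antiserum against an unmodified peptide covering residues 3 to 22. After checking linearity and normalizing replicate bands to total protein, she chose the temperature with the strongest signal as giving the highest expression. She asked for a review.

Her reading is sound. A serum against this region can underreport a protein when myristate is attached to the nearby glycine, which would be a concern in retinal extracts or bacteria supplied with N-myristoyltransferase. However, E. coli has no such enzyme of its own, and her only insert is recoverin. The protein is therefore unmyristoylated at every temperature, and the serum sees the same form in every lane. Her normalized signals can be compared directly, and she can proceed with the temperature she chose.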